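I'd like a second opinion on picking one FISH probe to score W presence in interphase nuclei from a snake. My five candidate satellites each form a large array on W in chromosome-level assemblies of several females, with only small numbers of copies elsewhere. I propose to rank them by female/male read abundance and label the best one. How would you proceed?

A quick ranking of unmapped satellites could mistake an autosomal polymorphism for a W repeat, or discard a family that differs between Z and W only in position. Both happen, though the examples are essentially one family each in a frog. They arise because read totals say nothing about where copies lie.

Your assemblies already place all five families on W, with little elsewhere, which is where the ratio is useful. You also need only a present-or-absent spot, so adding unbiased families would gain you nothing.

Normalize each family's abundance to the amount of sequence from each sex, then divide female by male. Treat a family with plenty of female reads and no male reads as a leading candidate. Among these five, a higher ratio indicates more W target relative to copies elsewhere. Break close ties by female abundance, and run your normal controls, confirming the W signal on female metaphases and checking background in male nuclei. Go ahead and label the top-ranked family as you proposed.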